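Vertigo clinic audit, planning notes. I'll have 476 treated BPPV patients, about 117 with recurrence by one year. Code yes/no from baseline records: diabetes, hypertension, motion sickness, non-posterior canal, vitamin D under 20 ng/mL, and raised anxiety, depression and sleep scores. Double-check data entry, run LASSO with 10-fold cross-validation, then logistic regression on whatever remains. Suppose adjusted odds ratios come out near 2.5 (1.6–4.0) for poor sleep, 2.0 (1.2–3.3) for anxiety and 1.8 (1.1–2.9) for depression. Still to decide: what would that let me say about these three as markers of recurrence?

The comparison is between about 117 patients with recurrence and 359 without, all from one clinic and characterised at baseline. Outcome-driven recall is therefore excluded, and errors in the baseline scores should fall similarly on both groups.

Patients with poor sleep will also differ in anxiety, depression and perhaps hypertension, so the model might struggle to separate these. Serious overlap would show as inflated standard errors. The intervals imply values of roughly 0.23 to 0.26 on the log odds scale, against roughly 0.21 to 0.25 expected for an uncorrelated yes/no predictor with 25 to 50% prevalence in this sample. There is little inflation, so collinearity is not undermining these estimates.

Detection is the error that might not cancel. Anxious patients may return more readily with dizziness, while others let a mild recurrence pass. To explain an odds ratio of 2 alone, this would require recurrences to be recorded roughly 1.7 times as often in anxious patients. That is a large gap for a conspicuous symptom if recurrence is confirmed by positional testing, although the definition and follow-up method should be stated.

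Selecting and fitting on the same data also makes estimates somewhat optimistic. With only eight candidates and about 15 events per candidate, the effect should be modest, mattering most for depression, whose lower limit is 1.1. Fitting all eight together is an easy check.

These results would support saying that baseline poor sleep, anxiety and depression are each associated with one-year recurrence in this clinic, with about 2.5, 2.0 and 1.8 times the odds after adjustment for the other retained variables. They are reasonable prognostic markers, with the evidence firmest for sleep and weakest for depression. The figures do not establish a ranking of effect sizes, accurate prediction for individuals, or that treating these conditions would prevent recurrence.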